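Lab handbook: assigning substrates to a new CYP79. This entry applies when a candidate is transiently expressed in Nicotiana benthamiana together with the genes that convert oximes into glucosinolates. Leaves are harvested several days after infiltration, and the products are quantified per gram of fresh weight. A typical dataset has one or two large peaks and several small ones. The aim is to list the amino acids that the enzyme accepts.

Each peak can draw on two sources, the candidate's oximes and, presumably, the leaf's own. Downstream genes alone yield roughly 1 nmol/g of benzyl glucosinolate and sometimes some 2-methylpropyl glucosinolate. An active CYP79 can abolish this host share, so ordinary blank subtraction can understate production by the entire background, however many leaves you sample. Take most care with peaks within a few times that level.

1. **Include two controls.** One lacks a CYP79, and the other has an active CYP79 that does not use the amino acid in question. CYP79D2 suits phenylalanine questions, and CYP79A2 suits leucine questions. Keep downstream genes and each strain's dose identical so that differences reflect the enzyme.

2. **Record every product without subtraction.** Put both controls and the detection limits alongside, because a net value hides the ambiguity.

3. **See whether the controls agree.** A drop with the unrelated enzyme shows that the sources do not simply add. Subtraction is defensible only with a stable background. Check this yourself, since the evidence is slim and competition is an untested explanation. Weak enzymes may suppress less, so the second control is no replacement blank.

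4. **Attribute amounts as intervals.** With candidate mean M and no-CYP79 mean B, use max(0, M − B) to M. The ends represent full persistence and full loss of background. If M were 3 and B were 1, you would write 2–3 nmol/g. This excludes sampling error and assumes no stimulation of host production.

5. **Leave ties open.** A significant excess over B supports use, but equality fits either source. Persistence with a productive candidate, when an equally active control removes the background, suggests weak activity. Verify oxime formation in microsomes supplied with that amino acid alone.

6. **Vary the pathway before ranking or rejecting substrates.** Run both aliphatic and aromatic cores, because yields can shift severalfold. Test chain elongation separately, because products may disappear with it. None of these profiles establishes native function.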